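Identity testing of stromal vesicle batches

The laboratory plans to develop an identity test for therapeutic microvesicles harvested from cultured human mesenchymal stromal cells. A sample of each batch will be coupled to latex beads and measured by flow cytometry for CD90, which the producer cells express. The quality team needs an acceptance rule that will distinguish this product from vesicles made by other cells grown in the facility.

The obvious rule is to pass any batch that stains above isotype. That rule could pass the wrong product, because CD90 antibody stains B-cell particles on beads as well as stromal ones.

1. Prepare particles from at least two confirmed CD90-negative cell types, including B cells, by the production procedure. This step matters most, and a single source can miss false staining. If the antibody binds particles without needing CD90, which is likelier than interference from debris or aggregates, cleaner preparations alone will not solve the problem.

2. Use equal amounts of batch and negative particles with the same antibody concentration, so that loading cannot explain a difference.

3. Include an isotype, antibody alone and CD41-stained platelet particles. These reveal reagent background and confirm that detection works. Do not borrow the platelet signal, roughly ten times isotype, as a specification.

4. Test each antibody on blocked beads without particles, since blocking sometimes fails. With small vesicles, glycine plus 5% bovine serum albumin can suffice, as can glycine plus IgG for antibody-coated beads. If this control is clean, stain after coupling.

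5. If the background remains, try staining first, which exposes the beads to less free antibody. Incubate 15 µg of particle protein (60 µg for the platelet positive) in 100 µl PBS with 10 µl of titrated antibody for 15 minutes. Wash at 20,000 × g for one hour at 4°C and resuspend in 1 ml PBS. Add 1 µl of 4 µm aldehyde sulfate beads, agitate gently overnight at 4°C and wash at 300 × g for 10 minutes.

6. Carry the negatives and antibody alone through whichever order you use, because wrong-lineage staining occurs with both. Reconsider the 20,000 × g wash only if these controls suggest that it retains aggregates.

7. Repeat with independent batches. Adopt CD90 only if the product reliably exceeds every negative. Otherwise, record no specific staining and evaluate another marker.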